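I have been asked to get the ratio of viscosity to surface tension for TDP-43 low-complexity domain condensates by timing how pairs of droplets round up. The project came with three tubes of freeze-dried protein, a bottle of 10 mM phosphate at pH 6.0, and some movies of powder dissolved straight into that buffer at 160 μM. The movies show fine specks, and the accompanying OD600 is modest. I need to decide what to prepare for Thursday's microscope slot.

The ratio comes from the slope of relaxation time against droplet size, so first I need droplets that merge. My instinct is to add powder, but that only raises the equilibrium amount of dense phase. This sticky domain can stall as tiny, nonfusing droplets when concentrated, and may even scatter less. The modest OD therefore doesn't tell me I'm near saturation.

I'll go down instead. I'll halve a 160 μM sample with the same buffer and watch for several minutes. Larger droplets or extra cloudiness would support stalling. Then I'll prepare 20, 40 and 80 μM, expecting a narrow window around 40. Their final pH must match, because powder carries leftover acid. At equal ages, I'll compare diameters and the fraction of contacts that merge, and film the best condition before thioflavin T fluorescence starts rising in a parallel aliquot.

The 40 μM guess rests on sparse observations of one tagged construct, so my own images get the final say. Only then will I fit relaxation times.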